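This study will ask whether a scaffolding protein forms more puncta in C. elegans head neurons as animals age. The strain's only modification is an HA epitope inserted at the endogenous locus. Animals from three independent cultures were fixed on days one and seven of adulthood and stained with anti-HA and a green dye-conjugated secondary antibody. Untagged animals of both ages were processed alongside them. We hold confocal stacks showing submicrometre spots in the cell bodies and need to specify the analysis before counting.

The usual approach is to count puncta as sites where the protein concentrates, and its flaw is that a fluorescent protein tag can create puncta itself. Unfused mNeonGreen can do so in worm neuronal cell bodies, even at single copy, so reducing expression or moving the tag is no safeguard. Such fusions require a matched tag-only control and a rebuild with monomeric EYFP. Our strain carries only a short epitope, and its fluorescence comes from antibodies applied after fixation. No fluorescent protein was present to aggregate, so we will count puncta in the usual way.

1. We will code the files to conceal age. Stacks will be excluded only for saturation, damaged tissue or incomplete coverage of the chosen neurons, and all exclusions will be reported.

2. We will outline the same neurons in each animal and subtract local background.

3. We will use the stained untagged animals to choose one detection threshold that rejects nonspecific signal at both ages. This matters because autofluorescence rises with age.

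4. We will segment puncta in three dimensions with fixed size limits, checking a random subset by eye before unblinding.

5. The primary outcome will be puncta per cell body, averaged within each animal. Punctum volume and total cell-body intensity will be secondary outcomes, helping to distinguish redistribution from a general rise in signal.

6. We will estimate the day-seven minus day-one difference with a linear model that includes age and culture, reporting its 95% confidence interval and showing each culture separately.

7. We will repeat the analysis at slightly higher and lower thresholds to check that the result does not depend on one setting.

A consistent increase across cultures and thresholds, absent from untagged animals, will be reported as an age-related increase in puncta of the scaffolding protein.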